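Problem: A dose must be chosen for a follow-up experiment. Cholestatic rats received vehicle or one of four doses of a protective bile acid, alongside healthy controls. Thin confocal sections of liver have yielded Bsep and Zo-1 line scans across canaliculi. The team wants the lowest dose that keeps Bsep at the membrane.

Solution: Build the dose-response curve from junctional signal. Scores based on the canalicular center can blur the differences between doses, probably because thin slices hit lumen or microvilli by chance.

Choose scans with two resolved, equally bright Zo-1 peaks. On both sides, total the Bsep in a 0.5 µm band centered on the peak (M), the neighboring 0.5 µm outward (N), and a deeper 1 µm cytoplasmic band (F). Ignore the center. Plot each animal's mean M/(N + F) against dose. Confirm that vehicle-treated cholestatic rats score low, then find where the curve approaches healthy values.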